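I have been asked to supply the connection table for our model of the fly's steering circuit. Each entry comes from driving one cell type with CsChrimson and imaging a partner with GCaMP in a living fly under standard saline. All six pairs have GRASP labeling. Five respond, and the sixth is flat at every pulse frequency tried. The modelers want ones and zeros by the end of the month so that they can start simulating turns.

Before entering a zero, I need to image the sixth pair again with inhibition blocked. An intact brain can suppress a working connection's whole calcium response, and changing frequency may leave that suppression in place. A false zero would remove a real pathway from every simulation.

I will focus on the dendrites at the GRASP contact and score axons separately, since they may stay ambiguous. The baseline run, in carbogenated saline, is four 5 s trains, 20 s apart, of 10 ms red pulses at 40 Hz. Then I will bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626 and repeat with both present. That covers GABA-A receptors, glutamate-gated chloride channels and GABA-B receptors, so I must check that the pair does not itself signal through them. I will also try 300 µM picrotoxin in the mixture, which may enlarge the signal. Tetrodotoxin and excitatory antagonists can wait until something responds.

Even unconnected cells become active under these drugs. I therefore need identically treated flies raised without retinal, plus flies lacking the contact if we have any, and I will count only stimulus-locked events. Imaging a known partner will check the stimulation.

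For ΔF/F = (F − F0)/F0, F0 is the mean from 10 s to 0.2 s before onset. I will integrate from onset to 1 s after offset, relative to the last prestimulus second, and average within flies. With 10-20 flies per group, separated by sex and mating state, I can use Mann-Whitney tests with Holm correction.

If a response emerges and controls lack it, the entry becomes "functional, suppressed in saline," with both results attached and no claim that it is monosynaptic. Otherwise it becomes "unresolved," especially as these doses rest on one connection, and the modelers should simulate it both ways.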